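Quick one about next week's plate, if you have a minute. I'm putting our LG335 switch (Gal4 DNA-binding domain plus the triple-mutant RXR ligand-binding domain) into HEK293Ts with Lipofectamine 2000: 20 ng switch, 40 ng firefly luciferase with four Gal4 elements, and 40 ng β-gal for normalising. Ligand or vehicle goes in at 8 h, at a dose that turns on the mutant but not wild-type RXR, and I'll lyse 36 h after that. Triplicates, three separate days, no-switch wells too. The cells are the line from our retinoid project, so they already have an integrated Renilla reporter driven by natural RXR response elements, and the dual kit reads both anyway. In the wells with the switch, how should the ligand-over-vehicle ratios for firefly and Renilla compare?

I'll follow the ligand first. At this dose it activates the mutant pocket and leaves endogenous RXR essentially alone. The activated switch then goes where its Gal4 domain takes it, to the four elements upstream of firefly, and 36 hours is ample for luciferase to accumulate.

Could some switch end up at the Renilla promoter, given that it is partly RXR? Recognising natural response elements requires RXR's DNA-binding domain, which is missing. The ligand-binding domain can still dimerise with endogenous receptors, but such a pair has only one domain suited to a two-half-site element, so it should bind poorly. It might also soak up partners or coactivators. To move the ratio, though, that effect would have to be ligand-dependent and large enough to show against Renilla from every cell, including untransfected ones. With 20 ng of switch, I'd expect a small shift at most.

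Then I follow the enzymes into the lysate. Could bright firefly spill into the Renilla reading? The dual kit normally quenches it by roughly ten thousandfold or more, so that would matter only if Renilla were exceptionally dim. Dividing by β-gal corrects firefly for transfection, but the integrated Renilla doesn't depend on transfection, so I'd look at its raw ratio too.

I expect the firefly ligand-over-vehicle ratio to be well above one, plausibly tenfold or more as a rough guess, while the Renilla ratio stays close to one. In the no-switch wells, both should be near one.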